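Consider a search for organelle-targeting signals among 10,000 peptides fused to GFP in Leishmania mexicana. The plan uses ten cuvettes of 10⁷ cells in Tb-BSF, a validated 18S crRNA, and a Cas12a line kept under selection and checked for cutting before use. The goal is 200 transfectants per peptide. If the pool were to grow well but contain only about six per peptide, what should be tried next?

A failed nuclease is the natural suspect, but cutting is checked beforehand. Notice instead that a small-scale routine is being asked for a large-scale yield. Such a routine can work perfectly and still fall short, because its normal output was never a constraint before, and troubleshooting then finds nothing broken.

About 60,000 transfectants is just what 10⁸ cells should give with cutting in Tb-BSF. Redesigning the guide would probably waste weeks, and simple repetition would take over 300 cuvettes.

The next step is the Lonza Basic Parasite Nucleofector kit. Its roughly 20-fold advantage on the same instrument and program is empirical, from one laboratory, and has no established cause. Combined with cutting, it gives one transfectant per 70–100 cells. Fill each kit cuvette with 10⁸ cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and crRNA template in 20 µL, and pulse once on X-001. Confirm the rate by limiting dilution; at 1%, two cuvettes meet the goal.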